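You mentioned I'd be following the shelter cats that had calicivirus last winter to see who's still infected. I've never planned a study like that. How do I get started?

Start with the shelter's records, and list which cats were affected, which were laboratory confirmed and where they are now. Ask straight away whether last winter's samples were kept, because comparing viruses is how you tell persistent infection from reinfection. Then write a one-page protocol and arrange ethical approval and consent from the shelter and adopters.

I would swab every traceable cat monthly for six months. Many carriers look healthy and shedding fluctuates, so one negative doesn't show clearance. Set your definitions beforehand, for example three consecutive positives for a persistent shedder and three consecutive negatives for probable clearance. Expect only a minority still to be shedding, and some to drop out. Include some unaffected cats from the same housing to show the background rate. If money is tight, three monthly rounds will answer the basic question.

At each visit, swab the oropharynx into viral transport medium, changing gloves between cats. Keep samples chilled, deliver them within a day or two, and store a spare aliquot at minus 80°C. Test by RT-qPCR with an internal control and extraction blanks. Calicivirus is variable enough to escape some primers, so check that your assay detects the outbreak strain, and add virus isolation if available. Sequence the capsid variable region from positives. Without last winter's virus, you can show persistence during your study but cannot firmly link it to the outbreak.

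Keep one spreadsheet row per cat per visit, recording microchip number, date, housing, contacts, mouth and respiratory signs, and vaccination dates and type, since live vaccine virus is occasionally shed. Report the proportion shedding with a confidence interval, plus a timeline for each cat.

Before the first full round, try the whole process on about five cats, and agree with the shelter vet what a positive will mean for housing and adoption. Take a disinfectant effective against calicivirus, such as accelerated hydrogen peroxide, because alcohol and quaternary ammonium products are unreliable.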